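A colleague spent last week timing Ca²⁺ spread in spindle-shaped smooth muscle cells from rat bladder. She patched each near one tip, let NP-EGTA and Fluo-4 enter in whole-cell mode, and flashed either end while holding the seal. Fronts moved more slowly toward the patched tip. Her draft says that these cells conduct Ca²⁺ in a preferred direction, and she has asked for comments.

That conclusion could credit the cell with an asymmetry made by the electrode. The pipette continually supplies fresh cage, a chelator, which probably weakens and slows approaching signals. Known concentrations do not compensate for this. She should load NP-EGTA AM and Fluo-4 AM, starting at 20 µM each for 40 minutes at 37°C, or more gently if these isolated cells suffer. After rinsing, she should flash unpatched cells and compare directions within one batch at similar amplitudes. The claim needs the difference to persist there.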